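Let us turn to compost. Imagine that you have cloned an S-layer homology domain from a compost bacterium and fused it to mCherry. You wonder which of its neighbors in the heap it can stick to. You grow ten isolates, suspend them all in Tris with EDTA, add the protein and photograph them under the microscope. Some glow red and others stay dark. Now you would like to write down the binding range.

For now, you must call every dark isolate unresolved. EDTA opens up the envelope, but it does so by shedding lipopolysaccharide, and it disrupts S-layers too. Your ligand may have gone down the sink.

So divide each culture and stain it with and without EDTA. Include the Gram-negatives, because lacking the textbook ligand does not rule out binding. Let intact, untreated cells define the range, and count an isolate even if it glows only without EDTA. We don't know how often that happens, but your pairs will settle it for these isolates.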